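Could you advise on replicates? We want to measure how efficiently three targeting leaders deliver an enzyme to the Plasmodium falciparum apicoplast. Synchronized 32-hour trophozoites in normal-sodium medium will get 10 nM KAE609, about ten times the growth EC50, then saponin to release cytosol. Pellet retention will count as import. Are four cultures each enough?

Your dose comes from one response but must deliver another. Responses have different thresholds, so a demanding one can be missed in every replicate. Tumour-cell counting suffers similarly: a stain validated on bright cells overlooks most dim ones.

Growth inhibition is your bright cell. Unimported enzyme may stay in the pellet, making poor leaders look efficient.

Settle the dose before the replicate number. Even with aldolase gone, a cytosolic enzyme can linger at 100 nM yet clear at 1 µM, for unknown reasons. Pilot vehicle, 100 nM and 1 µM for 2 h, with saponin validated for drug-dependent aldolase release. Require a leaderless version to disappear while an apicoplast luminal marker stays, then choose replication from the scatter at 1 µM.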